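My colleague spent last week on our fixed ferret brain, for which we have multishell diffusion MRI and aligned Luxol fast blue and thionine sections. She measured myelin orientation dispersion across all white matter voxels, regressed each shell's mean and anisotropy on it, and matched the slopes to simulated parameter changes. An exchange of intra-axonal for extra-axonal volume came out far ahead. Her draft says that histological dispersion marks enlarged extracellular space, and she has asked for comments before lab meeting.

The draft's conclusion is what you would expect even if fanning had no effect on extracellular space. Myelin usually thins out where fibres disperse, so her slopes probably include falling density. The two explanations predict similar anisotropy losses, leaving a small density-driven change in the shell means to settle the contest.

She should measure area fraction and dispersion for both stains, examine their correlations, and refit Y = Xβ with an intercept and all four centred predictors at once.

The matching then needs repeating. Take Δy as the new myelin dispersion coefficient multiplied by its 0.1th to 99.9th percentile interval, with bootstrapped covariance C. Use about 20,000 prior samples to get μ and Σ, the mean and covariance of each parameter's or fraction swap's derivative at baseline. Integrate N(Δy; aμ, a²Σ + C) over step size a, either way, then normalise.

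A switch to orientation dispersion would implicate shared variance. Evidence on how often that happens is sparse, so she should plot observed against predicted changes before trusting either winner.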